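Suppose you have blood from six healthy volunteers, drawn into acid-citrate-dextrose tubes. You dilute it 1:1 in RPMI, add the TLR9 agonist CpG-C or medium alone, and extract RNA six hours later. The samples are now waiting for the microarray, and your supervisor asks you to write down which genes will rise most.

Most of us would reason from the receptor: TLR9, plasmacytoid dendritic cells, interferon. That works for isolated mononuclear cells, or PBMCs, but it leaves out the ligand's chemistry and its surroundings. CpG-C is an oligonucleotide, and in this blood preparation you should predict mainly IL-1/NF-κB inflammation. Don't count on even a secondary interferon signature. The same goes for the TLR8 oligonucleotide ORN-8L, whereas the small molecules R837 and R848 do induce interferon here.

So write down IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA. Keep a separate interferon list of IFIT1, ISG15, MX1, and RSAD2. For each list, calculate the percentage of genes raised at least twofold over that donor's medium well.

Now, the evidence is thin and laboratories disagree, so test the prediction. Titrate endotoxin-free CpG-C in blood and PBMCs from the same people. Include R848 to show that the blood can make interferon, and IFN-α to show that it can respond. If both work and CpG-C induces interferon only in PBMCs, suspect the matrix. Plasma may affect oligonucleotides, but that explanation remains unproven.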